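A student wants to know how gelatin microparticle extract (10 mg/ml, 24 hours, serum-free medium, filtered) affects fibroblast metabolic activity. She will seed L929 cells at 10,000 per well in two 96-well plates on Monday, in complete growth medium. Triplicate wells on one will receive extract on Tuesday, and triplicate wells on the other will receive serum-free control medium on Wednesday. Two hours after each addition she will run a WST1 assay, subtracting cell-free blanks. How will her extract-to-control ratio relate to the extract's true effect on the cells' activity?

WST-1 reports the total reducing activity in a well, so her ratio reflects cell number as well as activity per cell. The complete growth medium matters here because it keeps the cells dividing while they wait. The extract wells are read about one day after seeding and the controls about two days after. L929 cells double roughly once a day, and 10,000 per well leaves room to grow, so the controls will probably contain about 1.5 to 2 times as many cells. To be harmless, that difference would have to be small beside the effect she is seeking, and it could easily be larger. Crowding or signal saturation might compress it, but neither blanks nor triplicates will remove it.

The extract itself could carry something that reduces WST-1 or absorbs light. Gelatin is a poor reductant and filtration removes most scattering particles, so this should be minor, provided her blanks contain the matching extract or medium. Any residual crosslinker that affects the cells is part of the extract's real effect.

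The remaining handling is less worrying. Both groups undergo a medium change and two hours without serum, so those stresses largely cancel. The 24-hour incubation can age the medium, and the filter can shed wetting agents, but these effects should be small beside an extra day of growth and are easily matched in the control.

Her ratio will therefore come out too low, at roughly 0.5 to 0.7 times the true value. An inert extract would appear to inhibit activity by about 30 to 50%, and real stimulation could be hidden. She should treat extract and control wells on the same plate on Tuesday, using control medium incubated and filtered alongside the extract, and develop and read them together.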